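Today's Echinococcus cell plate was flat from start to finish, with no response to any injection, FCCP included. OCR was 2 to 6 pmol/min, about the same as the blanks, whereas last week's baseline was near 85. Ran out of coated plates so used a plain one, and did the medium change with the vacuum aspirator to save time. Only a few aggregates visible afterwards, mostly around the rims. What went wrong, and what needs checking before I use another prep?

You almost certainly lost the cells during the medium change. Aggregates attach poorly to uncoated plastic, so the aspirator would have removed them easily, and the few left at the rims sit largely outside the measuring area. With OCR at blank level, there was nothing for FCCP to stimulate. The plate can't be interpreted, but it doesn't mean the prep was bad.

Look at the wells again, comparing with any images from before the wash, or run a DNA or protein assay. Nearly empty wells settle it. If there is more material than you thought, poor viability is the next candidate, so stain it or any leftover prep with fluorescein diacetate and propidium iodide. A sensor problem is much less likely, and a passed calibration with starting oxygen around 150 mmHg in normal air largely excludes it. Check that the ports emptied too, although failed injections wouldn't explain the missing baseline.

Next time, use the coating that worked last week. If those plates haven't arrived, coat your own with poly-D-lysine at 50 to 100 µg/ml for an hour, rinse with sterile water and dry. Cell-Tak at about 22 µg/ml, neutralised with bicarbonate, is a good alternative if attachment stays weak. Wash the aggregates into assay medium in a tube, seed them in a small volume and spin the plate at about 200 g for one minute with the brake off. Let them attach for 20 to 30 minutes, then top up slowly down the wall. This avoids washing on the plate altogether. If you must change medium, pipette by hand and leave 30 to 50 µl behind.

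Before committing a whole prep, try three or four wells with spare material, photographing them after seeding, before the run and afterwards. Go ahead if the aggregates stay central and baseline approaches last week's 85 pmol/min at similar loading. If they come loose during mixing, consider islet capture plates, provided your instrument takes them.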